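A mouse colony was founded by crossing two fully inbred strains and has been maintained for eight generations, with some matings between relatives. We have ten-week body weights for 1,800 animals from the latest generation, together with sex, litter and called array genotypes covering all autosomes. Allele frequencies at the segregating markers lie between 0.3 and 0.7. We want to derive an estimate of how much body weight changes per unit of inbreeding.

Frequency-based estimators can understate inbreeding depression when the causal recessives are rare, because chance homozygosity at common markers then acts as noise. That is the argument for using long runs of homozygosity in human cohorts. This colony, however, descends from two inbred strains. Apart from a few new mutations, every segregating causal allele began at frequency one half and is tracked by nearby markers that remain common. The usual F_UNI is appropriate.

1. At a locus, let x count copies of an allele with frequency p, and let q = 1 − p. With inbreeding F, genotypes 0, 1 and 2 have probabilities q² + Fpq, 2pq(1 − F) and p² + Fpq.

2. Let heterozygotes exceed the midpoint of the homozygotes by d. Inbreeding then changes mean weight by −2pqdF. If loci add together, the slope we want is β = −Σ2pqd.

3. Score each marker as u = [x² − (1 + 2p)x + 2p²]/(2pq). The three genotypes score p/q, −1 and q/p.

4. Weight these scores by their probabilities. The result is E(u) = F(p + q)² = F, so the average across markers, F_UNI, estimates inbreeding relative to the colony's allele frequencies.

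5. Write the heterozygote indicator as 2pq + (q − p)(x − 2p) − 2pqu. A causal locus therefore contributes an additive term plus −2pqdu. Even chance variation in u affects weight, and linked markers record it, so here it is signal.

6. Run PLINK `--ibc` on the quality-filtered, segregating autosomal markers and take Fhat3.

7. Regress weight on Fhat3 and sex, with random effects for litter and additive genomic relatedness. Report the slope and its confidence interval as grams per unit inbreeding.

Comparisons of estimators have given mixed results, so check this one by simulating dominance effects at randomly chosen markers in your own genotypes and seeing whether it recovers the known slope on average.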